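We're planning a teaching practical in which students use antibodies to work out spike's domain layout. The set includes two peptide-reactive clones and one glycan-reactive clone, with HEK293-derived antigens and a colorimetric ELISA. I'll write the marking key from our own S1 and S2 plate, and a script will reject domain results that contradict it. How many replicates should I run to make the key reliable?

Before counting wells, notice that your script makes a large fragment the authority on every smaller one inside it. Recognition doesn't always follow containment. Different construct ends may expose different surfaces or lead to different glycans, although the reason isn't established. Such a discrepancy is reproducible, so replication won't remove it.

If one of your clones misses S1, the script would reject any student's positive on the N-terminal domain, including a correct one. An antibody really can bind that domain strongly while failing on S1 from the same host.

Build the key by measuring each clone on trimer, S1, S2, N-terminal domain and receptor-binding domain together. Duplicate wells on three separate days are a reasonable start. Have the script compare each answer with the measured result for that very antigen.

For the glycan-reactive clone, accept "binds the isolated domain". If the key is to state where it binds on spike, first remove every N-linked site in that domain individually, complex-type sites included, and verify the candidates in the intact soluble trimer.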